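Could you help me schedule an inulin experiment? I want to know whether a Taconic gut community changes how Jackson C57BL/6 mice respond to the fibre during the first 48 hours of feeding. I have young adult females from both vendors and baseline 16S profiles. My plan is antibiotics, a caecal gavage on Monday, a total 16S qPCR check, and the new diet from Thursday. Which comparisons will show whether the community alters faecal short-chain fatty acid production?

Compare the inulin-versus-control difference between mice with and without the Taconic community, but change the transfer first. Gavage takes roughly a week, so Thursday's diet would act on a partly assembled community. Switching to faecal slurry will not help. Sharing a cage with a Taconic donor gets recipients there in roughly a day.

Start by defining markers from your untreated baselines. For each variant, add the log2 Taconic-to-Jackson abundance fold change to the log2 prevalence ratio. Among variants with adjusted differential-abundance P below 0.05, call those above 4 donor markers and those below −4 native.

Next, give seven days of ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in the drinking water, followed by a day of plain water. On Monday, put each recipient with her own untreated, age-matched Taconic female in a clean cage with autoclaved food, water and bedding. Run antibiotics-only mice and untreated mice from both vendors alongside, on both diets.

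Collect pellets on Tuesday, on Thursday before changing the diet, and weekly thereafter. You want nearly as many donor markers as the donors carry, few native ones, and unweighted UniFrac distances that favour the concurrent Taconic controls over the Jackson controls. A nonsignificant difference alone proves no match. Your qPCR would look reassuring even without a transfer, because bacterial numbers rebound unaided within days.

I would leave donors in for two weeks, as nobody can promise stability after earlier removal. They will eat the inulin too, so arrange companions alike across groups. Keep sequencing, since recipients may later resemble their original colony.

Finally, pilot this, because the timings come from one facility. If you must gavage, dose on two consecutive days and allow at least a week before verifying. Follow markers for four weeks in every direction you use. Gavage can work one way and fail the other, and co-housing is not known to fix that.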